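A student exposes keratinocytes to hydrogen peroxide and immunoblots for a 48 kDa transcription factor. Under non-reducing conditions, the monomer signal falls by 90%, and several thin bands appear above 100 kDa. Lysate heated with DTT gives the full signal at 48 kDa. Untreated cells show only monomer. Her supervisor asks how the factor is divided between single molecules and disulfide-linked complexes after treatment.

Question 1. What is wrong with immediately answering "90% complexed"?

It treats lost signal as relocated protein. Most molecules might remain at 48 kDa with their epitope reversibly obscured. Heating lysate with DTT would recover those as well as the complexed ones.

Question 2. Which experiment tells them apart?

She should use a diagonal gel, which records size before reduction. After blocking thiols with N-ethylmaleimide and lysing, she runs a non-reducing lane, removes it and treats it with DTT. A starting condition is 500 mM at 65 °C for 15 minutes, optimized until recovery levels off. She places it across another gel, adds reducing buffer, runs and blots. Original monomer lands on the diagonal (D), with released subunits beside it (summed as C).

Question 3. What can she calculate, and how confidently?

From unsaturated spots, the complexed share is about C/(C + D). Hidden monomer is roughly 0.90 minus that share, if untreated protein was fully detectable. Poor gel entry can undercount complexes, and masking remains an inference that identifies no particular modification.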